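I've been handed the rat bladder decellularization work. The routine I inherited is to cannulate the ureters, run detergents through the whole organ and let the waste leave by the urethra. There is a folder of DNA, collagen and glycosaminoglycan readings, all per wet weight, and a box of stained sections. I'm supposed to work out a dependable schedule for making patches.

These readings come from tissue that has spent hours in detergent, so they reflect how the fluid moved as well as what was in it. With only the urethra as an exit, the bladder fills. I would have guessed that helps, but I should expect a thinner wall, much less collagen and glycosaminoglycan, and two or three times the DNA left by free drainage. Perhaps stretch harms the matrix while stagnant fluid lets DNA settle back, though that is unproven.

So my first change is to take off the apex, which a patch can spare. I'll feed the ureters at 3 ml/min and open the cut further if anything pools. Only then will I look for the shortest SDS time that clears nuclei. Lengthening it now would trade a lot of glycosaminoglycan for a little DNA.

The evidence is narrow, so I'll pilot this beside native tissue, repeating the assays and checking DAPI and thickness. I also need water fractions, since the 50 ng/mg DNA limit is for dry tissue. Dividing each wet value by (1 − water fraction) will tell me whether I still need a nuclease.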